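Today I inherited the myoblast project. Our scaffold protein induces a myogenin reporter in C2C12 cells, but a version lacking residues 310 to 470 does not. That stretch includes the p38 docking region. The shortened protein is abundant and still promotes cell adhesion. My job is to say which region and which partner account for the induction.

First I will tile residues 270 to 509 with adjoining 15-residue deletions, and test fragments that omit 310 to 470. The big deletion might have crippled something beside it, however healthy abundance and adhesion look. Should only a flanking tile lose induction, and a fragment with that flank suffice, I will place the activity there.

Next I will fill each inactivating gap with equally long scrambled or unrelated sequence, assaying induction and adhesion independently. Whichever lost activity returns probably needs only the distance. Until then, p38 stays out of my conclusion.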